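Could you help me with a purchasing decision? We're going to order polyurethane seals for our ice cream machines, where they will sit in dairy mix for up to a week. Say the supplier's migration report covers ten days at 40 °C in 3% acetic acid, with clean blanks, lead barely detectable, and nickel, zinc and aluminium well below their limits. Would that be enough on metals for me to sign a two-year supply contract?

Hold the contract until you have results in 50% ethanol too. Polyurethane can look almost lead-free in acid yet release over a hundred times more into ethanol, enough to fail. Whether real dairy mix behaves likewise isn't established, but an acid pass alone shouldn't clear a dairy seal.

Ask the supplier for the following work on the exact formulation you would buy.

1. Immerse separate duplicate pieces in 50% ethanol and 3% acetic acid at 2 mL per cm², including cut edges. Acid stays in because it catches failures that ethanol misses.
2. Keep them at 40 °C for the whole ten days, as a one-day result can miss the lead.
3. Report individual ICP-MS readings alongside seal-free blanks of both liquids. Elevated blanks or inconsistent duplicates call for an investigation and a rerun.

Take each metal's higher concentration. Assuming equal release per area, multiply it by your machine's seal area per volume of mix, and divide by 0.5 cm²/mL. Sign if the estimates meet your limits, using 10 μg/kg for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc as benchmarks.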